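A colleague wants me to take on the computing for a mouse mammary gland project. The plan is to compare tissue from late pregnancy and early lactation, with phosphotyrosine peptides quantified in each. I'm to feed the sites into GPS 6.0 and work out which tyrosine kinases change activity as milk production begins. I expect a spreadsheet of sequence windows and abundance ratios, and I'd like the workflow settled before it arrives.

A quick answer from the strictest setting could announce one lactation kinase when several have the same predicted sites. In GPS 5.0, human tyrosine kinases' substrate sets become more similar as the false-positive rate goes from 15% to 4%. I have a different version and a different species, and tightening helps in some other tools, so I need to find out which way mine goes.

First I'll gather known mouse phosphotyrosines and score them with no threshold applied. I can do that before any tissue is collected. An export already filtered at high stringency would be useless, because the weaker predictions would be missing.

From that one table I'll make two collections of substrate sets, using the loosest and strictest cutoffs the program offers. For each collection I'll write down coverage, the proportion of sites that still have a kinase. Well-separated sets won't help me if hardly any sites remain.

Next comes the Jaccard index for every pair of kinases at each cutoff. I count the sites assigned to both and divide by the number assigned to either. I'll mark pairs at roughly 0.5 or higher and compare the two collections. I must include pairs from different families, since the human overlap reaches across them. A rise would mean that tightening strips out the distinguishing sites proportionally faster than the common ones.

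Whatever cutoff I end up with, my output will show the changing sites under each hit, and kinases that owe their signal to the same sites will all remain candidates.

If overlap drops or is low throughout, I'll use the tightest cutoff that keeps acceptable coverage. If it climbs or remains high, I'll run the pregnancy and lactation comparison at both ends and give my colleague both results.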